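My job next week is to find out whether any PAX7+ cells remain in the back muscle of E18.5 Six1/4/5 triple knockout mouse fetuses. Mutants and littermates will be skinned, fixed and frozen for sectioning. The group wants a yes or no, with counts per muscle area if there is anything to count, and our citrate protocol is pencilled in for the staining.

A question about whether any cells remain depends on whether I can trust a blank section. I know of one Six genotype in which I couldn't. In briefly fixed, skin-on Six1/2/4/5 quadruple knockouts at E14.5, citrate can leave PAX7+ cells unseen that cold acetone brings out, although that rests on informal observation.

These fetuses are triple knockouts, though, and still have Six2. Citrate retrieval detects PAX7 in Six1/4/5 mutants, so I have no reason to spend sections comparing pretreatments. The ordinary procedure will answer the question.

I'll dissect and skin mutants and littermates in the same way, then fix them in 4% paraformaldehyde at room temperature for 30 minutes, the time for E18.5. After cryoprotection and freezing, I'll cut 10–12 µm sections at matching levels of the trunk, so that anatomy doesn't masquerade as a genotype difference.

Retrieval will be in pH 6 citrate at 95°C for 15 minutes, with 20 minutes to cool. I'll block in 0.5% Triton with 5% horse serum, apply the PAX7 antibody, wash, and add the secondary with a nuclear counterstain. Both genotypes go in the same run, each with a no-primary slide to show me the background.

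I'll image everything at the same settings and code the files before scoring. A cell counts if its signal lies within a nucleus and stands above that background. I'll divide by muscle area and average the sections within each fetus, since the fetus is my replicate.

Clear positive nuclei will mean that the answer is yes. If I find none, I'll want a second progenitor marker to agree before I write "absent", as I would for any claim that a cell population is gone. I'm keeping citrate on the schedule and will make up the buffer on Monday.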